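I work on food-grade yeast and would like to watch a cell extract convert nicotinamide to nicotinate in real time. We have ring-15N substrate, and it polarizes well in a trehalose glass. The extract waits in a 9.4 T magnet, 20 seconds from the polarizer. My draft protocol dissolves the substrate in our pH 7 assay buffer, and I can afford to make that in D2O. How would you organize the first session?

The usual choice is to dissolve in assay buffer, perhaps deuterated, but the ring nitrogen then loses virtually everything while crossing low field. D2O does not prevent that, and it can reduce polarization and T1 under basic conditions.

Instead, prepare 40 mM Tris and 0.2 g/L EDTA in plain water, bringing it to pH 13 with approximately 0.15 M NaOH. Check that the dissolved substrate is at pH 12–13. Although its pKa is only 3.35, its lifetime goes on rising into this range. You can dispense with protective additives and a magnetic carrier.

Your enzyme needs neutral conditions, so titrate the required acid beforehand. Add it at the magnet, mix quickly and completely, and combine with the extract immediately. Expect substantial loss here, possibly most of the polarization. Poor mixing can also create a second resonance that you might mistake for product.

Keep alkali out of the stock and run an extract-free blank, since base itself makes nicotinate. This approach has had inconsistent results elsewhere, so first compare alkaline and neutral delivery without extract.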